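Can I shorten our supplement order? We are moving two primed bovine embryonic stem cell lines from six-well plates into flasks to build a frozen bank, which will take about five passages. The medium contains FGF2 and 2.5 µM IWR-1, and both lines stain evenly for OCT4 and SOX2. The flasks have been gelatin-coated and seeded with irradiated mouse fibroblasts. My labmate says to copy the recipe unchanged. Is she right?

Best answer: Yes. IWR-1 is worth retesting when cells leave feeders, the probable source of the WNT it counters. On vitronectin with FGF2 and Activin A, bovine lines can hold OCT4 and SOX2 without it for at least four passages, unless WNT is deliberately activated. Labs differ on that, so check it by withdrawal and an agonist challenge if you ever switch.

Your flasks still contain mouse fibroblasts, so omitting the inhibitor would likely cost you both markers within this expansion. Keep 2.5 µM IWR-1 and stain as usual before freezing.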